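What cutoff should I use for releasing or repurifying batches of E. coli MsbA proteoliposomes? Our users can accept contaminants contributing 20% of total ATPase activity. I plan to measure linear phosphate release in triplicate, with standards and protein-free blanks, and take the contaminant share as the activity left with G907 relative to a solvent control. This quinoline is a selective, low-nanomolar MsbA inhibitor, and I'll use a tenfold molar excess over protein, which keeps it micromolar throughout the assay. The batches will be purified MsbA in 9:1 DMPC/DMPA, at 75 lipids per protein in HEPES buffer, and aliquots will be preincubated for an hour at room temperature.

A 20% residual would be the obvious cutoff if G907 silenced all the MsbA and nothing else. Standards, blanks and linear rates take care of background phosphate and substrate depletion, so my concern is whether the inhibitor does that in these vesicles.

G907 is hydrophobic, and after addition much of it may leave the water for the bilayer. Ten molecules per protein against 75 lipids could make it about 12 mole percent of the membrane. Micromolar therefore describes what was added, while the free concentration is unknown. Partitioning might help it reach its transmembrane site, but at that loading it could also aggregate or alter lipid packing. DMPC/DMPA is near or below its melting transition at room temperature, which could further affect access and MsbA conformation. An hour's incubation helps with slow binding, but cannot guarantee that nanomolar potency elsewhere becomes complete inhibition here.

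Any MsbA still turning over releases phosphate that gets booked as contamination. If, say, 30% of its activity survived, a perfectly pure batch would fail, and repurification would never rescue it. Triplicates and a solvent control would not reveal why. Incomplete inhibition is only a risk, but it directly sets the cutoff.

I would therefore do one calibration before rejecting anything. Reconstitute a highly purified reference at the same lipid ratio, with its cleanliness supported by negligible activity from an identically prepared catalytically dead mutant. Titrate G907 through and above the planned dose under the actual assay conditions, and take the fraction remaining at a dose on the plateau as f. For inhibitor-insensitive contaminants contributing a share c, the batch residual is c + f(1 − c).

Use that dose, release batches whose residual is at most 0.20 + 0.80f, and repurify those above it. If inhibition is essentially complete, this gives 20%, whereas a reproducible f of 0.30 gives 44%. If f is too large or variable to resolve a 20% contribution, drop G907 as the release test and estimate contaminant activity from matched dead-mutant preparations instead.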